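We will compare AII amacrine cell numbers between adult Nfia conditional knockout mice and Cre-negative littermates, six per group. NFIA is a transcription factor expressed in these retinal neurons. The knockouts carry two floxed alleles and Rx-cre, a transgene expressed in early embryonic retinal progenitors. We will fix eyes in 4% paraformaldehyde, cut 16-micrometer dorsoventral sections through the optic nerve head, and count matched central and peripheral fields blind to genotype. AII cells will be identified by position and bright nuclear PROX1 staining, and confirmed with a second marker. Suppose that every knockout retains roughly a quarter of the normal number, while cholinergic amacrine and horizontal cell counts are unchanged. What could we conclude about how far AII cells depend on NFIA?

A loss of three quarters is far beyond ordinary variation between littermates, so six per group is ample. Sectioning could bias the count, because smaller nuclei appear in fewer sections. But counts scale roughly with section thickness plus nuclear diameter, so shrinkage from seven to six micrometers would cost only about four percent. Cells could also lose PROX1 and go uncounted, although your second marker makes a simple staining loss unlikely, provided you check for cells carrying it alone.

The harder question is where the remaining quarter comes from. For an AII cell to lack NFIA, Cre must have removed both alleles somewhere in its ancestry. Rx-cre can act unevenly, and a progenitor that escapes passes a working allele to its descendants. Those cells would have the right position and both markers, and would be counted as knockout cells. If a quarter of the lineage escaped, an absolute requirement for NFIA would give exactly your result. So would complete deletion with a quarter of AII cells managing without it.

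Would anything in your data separate these? Consistency between animals would not, since a transgene can be reproducibly incomplete. Normal cholinergic and horizontal counts argue against general retinal damage but say nothing about deletion. Even low NFIA across the whole retina would not settle it, because if AII cells need the protein, the ones you find will be precisely those that kept it.

You could therefore conclude confidently that most AII cells need NFIA to arise, persist or keep their identity, but three quarters is only a lower bound, and the dependence could be complete. Escape from recombination is a serious enough risk that I would not call the remainder independent. Co-stain sections for NFIA and your AII markers, with littermates as positive controls, and score the remaining cells individually. If nearly all retain NFIA, they are escapers and support an essentially complete requirement, whereas clearly negative cells would show that some can persist without it.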